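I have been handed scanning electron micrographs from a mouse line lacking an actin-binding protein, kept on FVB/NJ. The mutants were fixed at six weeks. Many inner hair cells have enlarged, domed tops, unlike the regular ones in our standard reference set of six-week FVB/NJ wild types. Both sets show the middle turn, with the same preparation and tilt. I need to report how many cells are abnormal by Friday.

The main job is to fix my criteria from the standard reference and apply them unchanged to both sets. I will code the filenames, measure apical area, and note separately whether each cell has a protrusion.

Is there any reason to distrust that reference? There would be if the mutants were around four months or older. By then, wild-type FVB/NJ cuticular plates can have enlarged and grown a small knob, and young reference images would make ordinary cells look swollen. I would need older controls and probably sections to sort them out. But these mutants are six weeks old, as are the reference mice, and normal plates look regular at that age. Age cannot explain the domes.

So I will score as usual, dividing abnormal plates by plates examined for each mouse and comparing the genotypes. Fused or disarrayed bundles get their own tally, since they need not follow plate shape. The existing images are enough for Friday's count, and I do not need another control group.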